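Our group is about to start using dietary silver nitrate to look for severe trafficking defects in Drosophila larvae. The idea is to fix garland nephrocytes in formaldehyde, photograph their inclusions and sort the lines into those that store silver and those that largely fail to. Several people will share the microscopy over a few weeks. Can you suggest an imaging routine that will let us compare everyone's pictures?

Build the routine around one standard UV exposure. Simply photographing the fixed cells, or protecting them from light, can leave you scoring inclusions that are only yellowish. Brief UV apparently turns them a lasting brown. Whatever the size of that change, exposed normal cells show plain brown granules, while severely defective ones such as vps8 mutants show very few.

Have everyone locate the cells by brightfield, so that searching adds no UV. They should then illuminate each sample for 10 seconds with a 100 W mercury lamp through the DAPI filter set, even if it looks empty. The brightfield photograph comes last. Agree on one set of optics and camera settings, and give larvae raised without silver identical treatment.

At the outset, image spare normal cells from both diets with no UV and after 10 and 20 seconds altogether. Credit the brown to silver only if the silver-free cells form no brown granules.

Using shade to rank mild defects is unproven, so sort your lines by whether granules are clearly present or nearly absent after the standard exposure.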